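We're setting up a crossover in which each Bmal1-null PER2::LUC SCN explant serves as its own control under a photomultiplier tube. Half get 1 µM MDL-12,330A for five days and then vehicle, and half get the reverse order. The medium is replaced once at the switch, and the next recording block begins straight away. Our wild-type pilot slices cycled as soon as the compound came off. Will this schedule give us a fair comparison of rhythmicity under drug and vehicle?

Probably not, because your drug-first mutants may stay silent throughout their vehicle block, hiding the drug effect. After prolonged MDL-12,330A, Bmal1-null explants usually restart only after a second washout, even though wild types recover immediately.

Between blocks, transfer every explant to drug-free medium and record for three to seven days. Then transfer again and record for at least another week. Start the next block once repeated, baseline-like peaks return, and report any explants that fail to recover. Evidence for this schedule is limited, so try it on a few mutants first.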